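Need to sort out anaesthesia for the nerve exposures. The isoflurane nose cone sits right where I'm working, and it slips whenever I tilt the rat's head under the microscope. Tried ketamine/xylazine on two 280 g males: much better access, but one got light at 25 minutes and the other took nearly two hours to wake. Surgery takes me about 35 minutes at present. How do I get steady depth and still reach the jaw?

I'd stay with isoflurane and change how it's delivered, since it lets you adjust depth throughout and gives recovery within minutes. Use a low-profile mask covering only the nose, with an incisor bar or a suture loop behind the upper incisors to hold the snout in. Rats breathe through the nose, so the jaw can stay free. Fix the mask and tubing to a small board with the rat, then tilt the whole board instead of the head.

Induce at 3 to 4% and maintain at about 1.5 to 2.5% in 0.5 to 1 L/min oxygen, with scavenging. Give your approved analgesic beforehand, lubricate the eyes, hold body temperature at 37°C, and check pedal reflex and breathing every five minutes. Rehearse the positioning on a cadaver first.

If the mask still obstructs you, intubate with a 16G catheter for an external approach. For intraoral work, ketamine at 60 to 75 mg/kg with dexmedetomidine at 0.25 to 0.5 mg/kg IP gives clear access and can be partly reversed with atipamezole, about 1 mg/kg SC, once at least 40 minutes have passed. Supply oxygen, and agree the change with your vet.

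The spread you saw is common with ketamine/xylazine. If you keep it, top up with a third of the ketamine dose alone, as extra xylazine prolongs recovery. Ketamine can affect pain sensitisation, so use one regimen throughout, shams included.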